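When you count Plasmodium falciparum ookinetes in mosquito midguts, the anti-Pfs25 antibody 32F71 fails to reveal them in paraformaldehyde-fixed epithelial sheets. Guts from heavily infected Anopheles stephensi look empty, so you could wrongly conclude that the parasites never invaded. Uninfected controls cannot expose this failure, because they are blank too.

The evidence is thin, covering one sheet protocol with FITC-labelled antibody and strain 3D7A, and the cause is unsettled. Paraformaldehyde may alter the epitope, which depends on the protein's folding. Alternatively, the preparation may keep antibody from reaching ookinetes in the tissue, or hide a weak signal in autofluorescence. Whether other Pfs25 antibodies, differently fixed sheets or fixed oocysts work is not established, so check those too.

Before trusting any such stain, run a known susceptible, infected cohort through your exact protocol alongside uninfected guts. Collect them during invasion, at 24–32 hours after feeding in A. stephensi, and keep some infected mosquitoes for oocyst counts on day 10. If ookinetes stain within the epithelium and uninfected guts are blank, proceed. If the sheets are blank but the remaining mosquitoes carry many oocysts, detection has failed. If both are blank, repeat the feed, since you have not yet tested the stain. The cohort must be susceptible because blank guts can be true negatives: 3D7A does not invade the epithelium or form oocysts in the Panama laboratory strain of Anopheles albimanus.

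Each stage has a workable preparation.

1. For invading ookinetes, collect blood-fed guts at several times between 24 and 48 hours. In A. stephensi, expect most at 24–32 hours. Cut each gut completely into 2 µm sections, stain with Giemsa and examine every section at 400× and 1000×. Follow parasites across sections to avoid double counting, and score those inside the epithelium separately from those yet to enter it. If you need flat sheets, first try another antibody or fixation method, and put it through the check above.

2. For early oocysts, dissect at 56–62 hours and stain unfixed whole guts with FITC-32F71. In A. stephensi, expect counts similar to those on day 10. These parasites are a later stage on the gut's outer surface, so seeing them does not validate a stain for invading ookinetes.

3. For bloodmeal stages, air-dry gut homogenate on coated slides, fix in ice-cold acetone for 2 minutes, dry again and stain with 32F71. Homogenising loses the parasites' positions.

Do not score a blank sheet as an absence of invasion until the same protocol has revealed ookinetes within the epithelium of infected guts. Until then, use serial sections.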